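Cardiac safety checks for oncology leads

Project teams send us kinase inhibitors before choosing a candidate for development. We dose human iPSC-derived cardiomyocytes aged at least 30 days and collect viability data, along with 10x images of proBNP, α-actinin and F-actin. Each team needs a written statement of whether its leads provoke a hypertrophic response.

1. Measure NPPA and NPPB by qPCR before clearing any lead. A severalfold induction can leave both proBNP staining and morphology looking normal.
2. Expose cells for 24 hours without serum, using nontoxic doses so that injury does not confound the result.
3. Run vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. The last tests sensitivity to modest responses, which a strong agonist cannot establish.
4. Subtract the mean Cq of ACTB and 18S from each target's Cq to correct for input. This gives ΔCq, and fold change is 2^−(ΔCq treated − ΔCq vehicle).
5. Average technical replicates and calculate confidence intervals across four or five differentiations, since wells from one batch are not independent.
6. Report "inactive" only when both agonists work and both genes' upper limits lie below your cutoff. Derive it from vehicle scatter, as 1.5-fold is an unvalidated starting value. Repeat borderline leads.
7. Attach images as support only. Even endothelin-1 may brighten fibers while reducing their detected area, so a smaller area is no assurance of safety.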